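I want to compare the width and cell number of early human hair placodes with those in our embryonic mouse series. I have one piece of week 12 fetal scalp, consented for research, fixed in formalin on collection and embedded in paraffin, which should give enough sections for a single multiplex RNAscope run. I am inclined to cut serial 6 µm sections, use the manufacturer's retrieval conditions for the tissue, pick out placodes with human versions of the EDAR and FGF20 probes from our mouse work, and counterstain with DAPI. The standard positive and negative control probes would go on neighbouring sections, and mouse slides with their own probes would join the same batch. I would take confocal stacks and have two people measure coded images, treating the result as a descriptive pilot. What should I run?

My main uncertainty is whether this piece contains the right stage. Scalp follicles begin forming at around this age, so week 12 is a reasonable place to look, although the mix of placodes and later germs will depend on the region and how the age was counted. Their shapes should be distinguishable with DAPI, letting me compare like stages with the mouse. Giving up sections to a preliminary stain would interrupt the series and could miss the earliest placodes, which the probes are more likely to reveal.

RNA quality is a risk in any paraffin block, but fixation on collection is in my favour. Delicate fetal skin could be overdigested, yet I have no particular reason to expect a guessed adjustment to beat the manufacturer's conditions. The neighbouring control sections will help separate poor RNA or background from real expression, and the mouse slides will expose a general reagent failure.

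I also wondered whether the markers will carry across species. EDAR and FGF20 belong to a well-conserved placode programme, so I am fairly confident in the human probes. FGF20 may be faint and EDAR may extend weakly into the surrounding epidermis, but focal signal together with crowded, elongated nuclei should still identify a placode.

A section through the edge of a placode would underestimate its width. Serial sections already let me find the widest profile, and confocal stacks should resolve overlapping nuclei. At 6 µm, nuclei will be split between sections, so my counts describe cells per central profile and cannot simply be summed into totals. Coded measurement by two people covers subjective boundaries, and having one donor is acceptable for a descriptive pilot.

I will run it as planned, with serial sections, standard retrieval, human EDAR and FGF20 probes with DAPI, and the controls and mouse slides in the same batch. None of these concerns justifies spending scarce tissue on an extra step.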